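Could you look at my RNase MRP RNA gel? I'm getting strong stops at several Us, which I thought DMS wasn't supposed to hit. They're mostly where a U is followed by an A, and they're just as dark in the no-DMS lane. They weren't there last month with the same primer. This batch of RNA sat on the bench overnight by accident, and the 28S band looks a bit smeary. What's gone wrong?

Your RNA has almost certainly degraded overnight. RNase A-type enzymes favour cutting between U and A, and reverse transcriptase runs off the broken ends, giving bands with or without DMS. The smeary 28S fits.

1. Discard this batch and repeat the probing, since subtraction won't reliably rescue it. Keep the RNA on ice and store aliquots at -80 °C.
2. Check that 28S is sharp and about twice as intense as 18S before extending.
3. Run a no-DMS extension on the fresh RNA, alongside last month's if any remains. Both should lack the U stops.

If they persist, suspect contaminated reagents. Replace the water, buffers and primer dilution, and add RNase inhibitor at about 1 U/µl after annealing.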